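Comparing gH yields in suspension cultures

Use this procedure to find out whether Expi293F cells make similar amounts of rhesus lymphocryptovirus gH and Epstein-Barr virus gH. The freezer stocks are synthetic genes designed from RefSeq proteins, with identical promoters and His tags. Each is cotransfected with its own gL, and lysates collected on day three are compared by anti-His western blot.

1. Align each reference with an independently sequenced genome's gH and several homologues, residue by residue, because high identity hides short errors.
2. Inspect rhesus residue 614 and its neighbours. A probable RefSeq assembly error there preserves the reading frame but removes a cysteine, so expect a much weaker band despite matched constructs.
3. Rebuild from the resequenced version, since extra lysate cannot repair the protein.
4. Blot both rhesus versions beside EBV gH, using dilutions from equal total protein. The effect's size needs measuring, and correction does not guarantee equal yields.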